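A proteomics researcher naturally assumes that two cell populations mixed in one tube suffer equal losses. But take away condensin, which compacts chromosomes, and that population's chromosomes are preferentially lost during isolation, probably because they are fragile. Their proteins then appear depleted.

A soil chemist likewise expects rinsing to remove only the salt used to separate out minerals. Yet some organic carbon leaves too, and different soils lose different shares. In each laboratory, a step intended to clean the sample is also sorting it.

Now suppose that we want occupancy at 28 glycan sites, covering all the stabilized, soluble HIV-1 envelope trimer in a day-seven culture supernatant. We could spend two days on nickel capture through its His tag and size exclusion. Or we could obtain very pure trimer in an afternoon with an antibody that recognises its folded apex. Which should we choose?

Ask what a molecule must do to reach the detector. Wherever admission depends on a property linked to the measurement, the survivors give a skewed account. Chromosomes had to withstand isolation, carbon had to stay put, and our trimers would have to display the right shape. Missing glycans may accompany folding defects, although that link is unproven, so we could mistake frequently empty sites for nearly full ones.

Indeed, conformation-dependent capture can exaggerate occupancy by around 20 percentage points or more, including at sites nowhere near the epitope. An apparent vacancy of 10% could really be 30%.

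So spend the two days. Use tag capture on at least two independent productions, remove monomers and dimers by size exclusion, and check the peak on a native gel. Then report each site separately, naming the purification route.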